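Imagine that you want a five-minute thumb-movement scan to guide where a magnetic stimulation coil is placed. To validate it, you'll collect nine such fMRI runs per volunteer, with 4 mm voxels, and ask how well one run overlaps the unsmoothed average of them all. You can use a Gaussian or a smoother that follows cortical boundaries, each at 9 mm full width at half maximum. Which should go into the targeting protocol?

Expect the boundary-following smoother to win that contest. Now enter a third contestant, the map you never smoothed. With uncorrected maps and that reference, it beats both on Dice overlap and absolute error. Your winner simply lost less.

The reference may be helping the unsmoothed map, so take the scored run out and average the other eight. Try 3, 6, 9 and 12 mm as well. Mild smoothing, at 3–6 mm, does improve correlation, but you're outlining a target, so decide on overlap.

And why did the constrained smoother come out ahead? We know it averages fewer voxels at the same width. We can't yet say how much that matters compared with preventing leakage. So generate white noise on your volunteer's grid, smooth it both ways, and narrow the Gaussian until the gray-matter variances agree. That gets you a roughly fair rematch on the held-out runs.

Put the constrained smoother in your protocol if it wins that rematch and beats no smoothing. If it doesn't, use the narrower Gaussian or the unsmoothed map, whichever overlaps better.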